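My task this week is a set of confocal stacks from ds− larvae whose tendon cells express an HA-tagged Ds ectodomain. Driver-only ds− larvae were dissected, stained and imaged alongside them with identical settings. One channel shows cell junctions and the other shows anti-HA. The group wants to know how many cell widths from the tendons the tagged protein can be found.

Tendons, a mutant background and a question about distance make me wonder whether I need ft− animals as well. I would if I were inferring signalling range from denticle direction. Denticles far from the source can change orientation even when Ds has no partner, so that response has to be measured separately and deducted.

These stacks, however, record the HA tag. I am locating the protein itself, and a cell cannot acquire the epitope by changing its polarity. Tagged protein that arrived without help from Fat would still belong in my answer, so subtracting its distribution in ft− larvae could remove the very thing I was asked to find.

The ordinary comparison will do. I will outline cells using the junction channel, number them outward from the tendons, and measure HA intensity at each position. The driver-only specimens supply autofluorescence and antibody background. After averaging within each larva, I will report the farthest position reliably above that background, with uncertainty across animals, and label it as the extent of detectable tagged protein.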